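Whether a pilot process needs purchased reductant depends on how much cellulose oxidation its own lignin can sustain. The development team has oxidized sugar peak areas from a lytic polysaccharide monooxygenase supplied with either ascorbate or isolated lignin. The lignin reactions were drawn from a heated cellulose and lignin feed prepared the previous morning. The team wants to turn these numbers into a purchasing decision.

Repeat the lignin measurement before deciding, adding dry lignin, cellulose, buffer and enzyme in a single session.

The reason follows from what a peak represents. Its area A is background B plus enzymatic product. Product requires electrons, which seem to travel from lignin on dissolved phenolics. Call the product from fresh assembly P, and let earlier handling multiply it by h. Then A − B = hP.

Using the existing numbers as lignin's full capacity assumes that h equals one. However, a day's heating with cellulose can push h below one without any material being removed, and soaking followed by washing can bring it near zero. Blank subtraction removes B but leaves h, so the team could buy reductant to cover an avoidable loss.

Fresh assembly makes h one by definition, which gives:

h = (A − B) for held feed / (A − B) for fresh feed.

Measure this locally, since the supporting evidence is slight and reports from different laboratories conflict. Use replicates and equal incubation after enzyme addition. Keep the advance preparation only if h is approximately one or larger.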